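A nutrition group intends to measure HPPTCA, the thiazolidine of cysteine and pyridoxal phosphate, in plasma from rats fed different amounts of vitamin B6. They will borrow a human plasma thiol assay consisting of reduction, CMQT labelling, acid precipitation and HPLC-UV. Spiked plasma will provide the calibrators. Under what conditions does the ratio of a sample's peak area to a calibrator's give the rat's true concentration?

One would normally inject at once and take the area ratio, but that assumes the acid has ended the labelling. In human plasma, the HPPTCA signal continues to build for about five hours at room temperature, then persists for at least 48 hours. Cysteine stays almost constant throughout.

Let p be the proportion of the final signal developed at injection. Area is proportional to concentration multiplied by p, so

reported concentration = true concentration × p(sample)/p(calibrator).

An early sample therefore reads low, and an early calibrator pushes later results high. Once both have levelled off, each p equals one and injection order drops out.

It follows that samples and calibrators should receive CMQT at pH 7.4, acid five minutes later, and then five hours at room temperature before centrifugation.

That timing comes from human plasma, so treat it as a starting point for rats. Prepare HPPTCA-spiked rat plasma this way and reinject it later to check that the peak has stopped rising, within normal assay variation. Then calculate the diet groups' concentrations from plateau areas.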